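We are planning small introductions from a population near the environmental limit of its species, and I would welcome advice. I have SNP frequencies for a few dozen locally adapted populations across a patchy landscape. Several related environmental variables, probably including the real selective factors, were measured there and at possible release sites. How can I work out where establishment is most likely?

Use a geometric genomic offset, building its effect matrix one variable at a time. It is tempting to model everything together, but with so few populations, correlated predictors get unreliable coefficients. That can spoil a ranking more than the double-counting introduced by separate models.

Begin by centring and scaling your variables, and transform the release sites identically. Set the latent factor count using a PCA of the genetic data. Apply quality and frequency filters without selecting outlier SNPs.

Next, fit a separate latent factor mixed model to each variable. Assemble the effect sizes into B, with one row for each of your L SNPs and one column per variable. Calculate dᵀBᵀBd/L for every site, where d is its environmental difference from the source, leaving the off-diagonal entries intact. Favour low values, and interpret them only as relative prospects.

The gain has yet to be verified in nature, and is unproven if your variables are merely proxies. Cross-check with squared Euclidean distance and jointly fitted leading environmental components, removing each population in turn. Where these disagree, regard the choice as uncertain.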